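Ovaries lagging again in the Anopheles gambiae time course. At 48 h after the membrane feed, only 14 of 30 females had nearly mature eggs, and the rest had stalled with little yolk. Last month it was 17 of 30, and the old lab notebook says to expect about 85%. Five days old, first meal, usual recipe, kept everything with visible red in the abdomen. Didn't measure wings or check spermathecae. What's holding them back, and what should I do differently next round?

My best bet is that they're underfed. Visible red includes partial meals, and small or poorly nourished An. gambiae often spend their first meal on reserves, arresting with little yolk until they feed again. Your split between nearly mature and stalled fits that better than a general delay. Virgin females also mature eggs less reliably, so poor mating comes next, followed by a weak meal.

For the next round, I'd do the following:

- Keep only fully engorged females, sorted on ice straight after a 20 to 30 minute feed at 37 °C.
- Rear about 200 larvae per litre with consistent food, and give adults 10% sugar until about 12 hours before feeding.
- Leave females with plenty of males for at least four nights.
- Use red cells under a week old at 40 to 50% hematocrit, and check whether the serum source has changed.
- Record wing length and insemination for every dissected female. Stalling in small females, with wings under roughly 2.8 mm, points to rearing, while empty spermathecae point to mating.

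If any of this batch remain, measure them now and refeed half. Maturation only after refeeding supports a nutritional shortfall, whereas catching up by 72 hours without it suggests checking that the insectary holds 27 °C. If large, mated, engorged females still stall, compare your recipe with fresh whole blood.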